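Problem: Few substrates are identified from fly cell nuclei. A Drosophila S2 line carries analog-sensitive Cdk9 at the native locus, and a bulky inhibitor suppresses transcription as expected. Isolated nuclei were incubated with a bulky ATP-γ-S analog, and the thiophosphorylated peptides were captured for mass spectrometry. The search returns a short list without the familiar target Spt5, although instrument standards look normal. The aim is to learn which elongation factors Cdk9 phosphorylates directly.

Likely cause: The endogenous kinase labels too weakly. Inhibitor sensitivity shows that the enzyme can be blocked, but mapping requires it to transfer a detectable amount of thiophosphate. It may be too scarce, or its sites may already carry phosphate. Emptying those sites by inhibitor pretreatment is unproven, so add kinase first.

Remedy:

1. Express tagged analog-sensitive Cdk9 in the knock-in line. This is the decisive change. Confirm the increase by immunoblot, and check that cyclin T immunoprecipitates with the tag.
2. Grow at least two replicates, each providing about 1 mg of nuclear protein. Include two negative controls: wild-type nuclei with analog, and overexpressing nuclei with ordinary ATP.
3. Swell cells for 15 minutes on ice in 10 mM HEPES pH 7.4, 10 mM KCl, 2 mM MgCl₂ and protease inhibitors. Dounce, spin through 30% sucrose at 1,000 × g for 10 minutes, and wash three times.
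4. Resuspend in 2 mL of that buffer with 0.5 mM MnCl₂ and 100 µM 6-PhEt-ATP-γ-S, omitting competing ATP and GTP. Rotate for two hours at 30°C and pellet. Treat these as starting conditions for fly nuclei.
5. Alkylate aliquots with p-nitrobenzyl mesylate and blot for thiophosphate ester. Proceed to mass spectrometry when the overexpressing line clearly exceeds both the controls and the knock-in alone.
6. Retain sites found in every replicate and in no negative control, and look for known targets such as Spt5.
7. Because excess kinase can label unnatural targets, compare candidates with phosphoproteomics of inhibitor-treated cells at native kinase levels. Also try an inhibitor covering any redundant paralog, and confirm key hits with purified enzyme.

Recovery may rise severalfold, but evidence across kinases is thin, so let your blot decide. Undetected proteins may still be substrates. Lines that already label strongly and yield known targets need no extra kinase.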